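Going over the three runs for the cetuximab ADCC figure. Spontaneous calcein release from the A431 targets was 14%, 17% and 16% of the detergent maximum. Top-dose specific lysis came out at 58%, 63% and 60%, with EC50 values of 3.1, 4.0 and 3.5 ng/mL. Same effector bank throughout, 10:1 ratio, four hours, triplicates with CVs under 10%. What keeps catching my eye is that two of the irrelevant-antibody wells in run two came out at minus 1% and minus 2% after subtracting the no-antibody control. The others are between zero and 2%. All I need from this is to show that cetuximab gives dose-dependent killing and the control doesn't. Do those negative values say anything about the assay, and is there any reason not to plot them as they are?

Those negative values are ordinary scatter, and you should plot them as they are. When an antibody does nothing, subtracting the no-antibody control leaves values on either side of zero, so minus 1% and minus 2% mean no more than plus 2% does. Clipping them to zero would bias the control upwards.

The assay looks sound, with acceptable, steady spontaneous release and closely matching top-dose lysis and EC50 values.

I'd plot the mean and SD of the three run means against log concentration, with a four-parameter fit for cetuximab and the y axis extending to about minus 10%. State in the legend that no-antibody lysis was subtracted and that the three runs used one effector bank. You have what you need for the figure.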